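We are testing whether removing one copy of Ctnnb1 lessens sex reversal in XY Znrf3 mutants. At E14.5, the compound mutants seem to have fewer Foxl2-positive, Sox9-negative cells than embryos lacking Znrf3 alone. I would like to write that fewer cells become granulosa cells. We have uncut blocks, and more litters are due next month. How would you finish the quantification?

First find out which cells you have lost. Znrf3 mutants carry a large, feminised supporting-like population that shares this staining pattern, so your rescue could reflect a fall in those cells with little change in granulosa numbers. They seem to extend into the poles, so omitting the rete won't settle it.

1. Cut both genotypes and co-stain Nr5a1, Sox9, Foxl2 and Pax8, checking Pax8 in mesonephric tubules.
2. Let the negative control define Pax8 positivity. Keep the weak signals, because they mark the cells that look most ovarian.
3. Tally the anterior pole, posterior pole, centre and mesonephric border individually.
4. Calculate Foxl2-positive, Sox9-negative cells per hundred gonadal somatic cells, then split that figure into Pax8-negative granulosa candidates and Pax8-positive possible supporting-like cells. See which changes with genotype.
5. Use next month's litters for single-cell RNA sequencing, keeping gonads separate and including wild types of both sexes matched for age and strain. Count the granulosa, supporting-like and precursor clusters.

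Hold your sentence until step 5 is done. The staining scheme has not been validated, and neither Pax8 nor any other known marker divides these populations neatly.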